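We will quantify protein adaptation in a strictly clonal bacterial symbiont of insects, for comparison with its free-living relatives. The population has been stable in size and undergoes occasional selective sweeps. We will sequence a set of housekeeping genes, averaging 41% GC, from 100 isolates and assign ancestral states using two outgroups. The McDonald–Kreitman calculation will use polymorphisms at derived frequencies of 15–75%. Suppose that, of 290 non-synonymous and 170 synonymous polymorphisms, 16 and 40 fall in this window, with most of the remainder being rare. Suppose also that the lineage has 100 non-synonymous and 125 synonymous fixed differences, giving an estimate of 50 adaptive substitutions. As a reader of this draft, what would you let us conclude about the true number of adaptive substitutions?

The arithmetic holds. The window gives a ratio of 16 to 40, which predicts 50 non-synonymous differences alongside 125 synonymous ones and leaves an excess of 50. That excess measures how much richer in amino acid changes the fixed class is than the intermediate-frequency class. Anything that enriches fixations in this way will be counted as adaptation.

A historically smaller population could do it, but size has been stable. Misassigned ancestral states are limited by the two outgroups, and 41% GC gives little reason to suspect extreme compositional bias or saturation. Sampling error is substantial, since a rough interval runs from about 5 to 75, but more data would not repair a biased baseline.

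The variants outside the window matter more. There are 274 non-synonymous and 130 synonymous ones, mostly rare, which suggests a large pool of mildly deleterious amino acid changes. Excluding them assumes that variants which seldom drift to 15% will also seldom fix. With recombination that is reasonable, because a beneficial mutation can escape its background.

Here it cannot escape. A sweep starting anywhere in the genome fixes everything on the founding chromosome, including rare deleterious variants in these housekeeping genes, provided the benefit outweighs their cost. Such passengers cross the window quickly, so a sample taken between occasional sweeps would rarely catch them there. The window then mainly reflects variants that survived prolonged purifying selection, while divergence also includes variants that bypassed it. Repeated sweeps could therefore produce an excess even if none of the sequenced genes ever adapted.

Using all polymorphisms would not solve this, because it gives singletons the same weight as common variants, although they are much less likely to hitchhike.

I would let the draft report an excess of about 50 non-synonymous substitutions, while stating that the true adaptive number is undetermined and could be zero. It should not be presented as a lower bound or as evidence of a difference from recombining relatives. I am confident that these counts cannot separate drivers from passengers, and I expect 50 is too high, though I cannot say by how much.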